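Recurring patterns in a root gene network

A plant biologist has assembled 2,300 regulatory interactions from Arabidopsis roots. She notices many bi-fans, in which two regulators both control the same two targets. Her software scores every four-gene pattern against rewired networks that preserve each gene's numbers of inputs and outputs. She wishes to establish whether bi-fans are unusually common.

A single execution of the software cannot establish this. Rewiring proceeds as a chain of small changes and may dwell among similar networks for thousands of samples. The resulting variance tends to be too low, and p-values can shift by orders of magnitude between executions.

First, fix the statistic. Programs often report concentration, here the bi-fan count divided by the total of connected four-node subgraphs. Rewiring alters that total, so concentration and count can point in different directions. Name one as primary and calculate both.

Next, launch four or more differently seeded chains, retaining the counts from every network. Overlay their histograms and compare means, standard deviations and conclusions. Where they conflict, lengthen the switching before and between samples. Persistent conflict leaves significance unresolved.

Finally, calculate p = (b + 1)/(N + 1), where b of the N random networks reach or exceed the observation, and multiply by the number of patterns tested. Report the range across chains.

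How often real networks cause this trouble is unknown, so each needs its own check.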